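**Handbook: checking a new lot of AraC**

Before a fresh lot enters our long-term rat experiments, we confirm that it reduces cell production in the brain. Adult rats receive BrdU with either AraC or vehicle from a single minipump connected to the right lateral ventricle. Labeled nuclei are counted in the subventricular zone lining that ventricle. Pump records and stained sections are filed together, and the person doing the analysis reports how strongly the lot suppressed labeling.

1. Accept the shared-pump design. It can fail when progenitors divide far from the ventricles, as appears to happen with the medial amygdala, but these cells divide right beside the infused fluid.
2. Count matched sections with group identities hidden, so that sampling and expectation do not bias the comparison.
3. Report suppression as 1 − (mean AraC count ÷ mean vehicle count). Both drugs reach this zone, so the usual reading holds and no change of route is needed.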